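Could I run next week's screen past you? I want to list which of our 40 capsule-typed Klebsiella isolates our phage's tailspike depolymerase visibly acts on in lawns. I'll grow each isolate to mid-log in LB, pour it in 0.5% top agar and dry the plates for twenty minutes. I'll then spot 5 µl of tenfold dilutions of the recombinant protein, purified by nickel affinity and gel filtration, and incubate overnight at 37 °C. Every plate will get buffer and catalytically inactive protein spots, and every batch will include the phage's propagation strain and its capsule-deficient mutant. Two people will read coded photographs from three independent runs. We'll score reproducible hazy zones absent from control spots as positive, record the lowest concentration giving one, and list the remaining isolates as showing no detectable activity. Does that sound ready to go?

The first thing I want to know is whether the bacteria will have capsule while the enzyme is there to act on it. They leave mid-log culture, pass briefly through warm agar, sit for twenty minutes and then grow overnight at 37 °C. Even if their capsules are thin at pouring, they will make more as the lawn develops. LB may not maximize production in every isolate, but your question is what visibly happens in lawns, so that does not undermine the list.

The protein arrives after the agar has set, so it escapes the heat of pouring. It soaks in, diffuses and meets dividing cells that keep replacing their coats. Could they recover and erase the zone before morning? Tailspikes are generally sturdy, and an enzyme that remains in the agar can keep cutting new polysaccharide. The propagation strain will show in every batch whether the effect lasts until photography. Stripped cells should stay alive, which makes haze the right thing to score.

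I also wonder whether a cell under the drop could look different for some other reason. Liquid can displace bacteria, and salts or impurities can slow their growth. However, gel filtration should remove imidazole, the buffer spots cover wetting, and the inactive protein covers binding without cleavage and much of any purification carryover. The capsule-deficient mutant tests whether the effect needs capsule. Because the protein is recombinant, there should be no propagating phage to create plaques.

Finally, a sparsely encapsulated isolate might be stripped without looking different. That would mislead if you called it resistant, but “no detectable activity” describes it accurately. Likewise, the lowest effective concentration is a visibility threshold, and you are not presenting it as a catalytic rate.

I see little risk that these issues would distort the list you intend to make, and I am fairly confident that the controls would expose a failed batch. Go ahead as planned.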